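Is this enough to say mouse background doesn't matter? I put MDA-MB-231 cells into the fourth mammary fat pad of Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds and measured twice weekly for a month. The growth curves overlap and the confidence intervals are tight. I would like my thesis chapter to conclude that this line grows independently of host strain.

You can conclude that only for the fat pad, at your dose and duration. This line can grow equally there yet differ among strains subcutaneously, and tight intervals cannot speak for an untested site. Switching entirely to the flank has its own risk, since a host stromal gene's effect can appear only in the fat pad. Evidence for both patterns is limited, so check directly. Randomize each strain's mice between both sites, matching sex, age and dose. Test the strain-by-site interaction on log volume, and report strain ratios with confidence intervals per site.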